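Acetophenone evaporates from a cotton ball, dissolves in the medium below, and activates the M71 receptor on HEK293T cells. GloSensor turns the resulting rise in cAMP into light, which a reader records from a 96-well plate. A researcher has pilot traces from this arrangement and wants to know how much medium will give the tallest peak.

The usual calculation minimizes depth, since diffusion time scales with depth squared, but it treats cellular performance as fixed. Write instead, schematically, signal = delivery(V) × responsiveness(V), where V is volume. Reducing V may improve delivery while lowering responsiveness, possibly through drying or substrate loss. The net effect is unfavorable: expect a roughly threefold drop between 50 and 20 µL. Because V enters both terms, comparable wells need equal volumes, so begin with 50 µL everywhere. The optimum is poorly mapped, so check background-subtracted peaks at 10 µL intervals.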